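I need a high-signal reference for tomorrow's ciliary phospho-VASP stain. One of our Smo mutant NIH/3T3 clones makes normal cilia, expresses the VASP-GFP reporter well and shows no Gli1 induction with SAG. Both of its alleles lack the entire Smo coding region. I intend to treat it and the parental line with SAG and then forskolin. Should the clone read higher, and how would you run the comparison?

The usual approach is to predict high phosphorylation when Gli1 induction fails, and its weakness is that some SMO proteins lose transcriptional activity while still suppressing the reporter. That matters for an expressed mutant such as W622A/R632A/R633A, and it is why A635S is the better point mutant for showing weakened suppression. Your clone has no Smo coding region, however, so there is no SMO protein to suppress anything. Expect it to read higher than the parental line, and use it as planned.

Treat both lines for 24 hours with 100 nM SAG, then for 15 minutes with forskolin, starting at 100 nM. Aim for an intermediate response, since saturation could obscure the difference, and include an H89 well to confirm PKA dependence.

Make GFP masks on summed stacks and correct each channel for the background immediately around the cilium. Divide phospho-VASP by GFP, then average within each biological replicate.

Findings on SMO and ciliary PKA vary among laboratories, so confirm that your two lines separate before adopting the clone as a routine reference.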